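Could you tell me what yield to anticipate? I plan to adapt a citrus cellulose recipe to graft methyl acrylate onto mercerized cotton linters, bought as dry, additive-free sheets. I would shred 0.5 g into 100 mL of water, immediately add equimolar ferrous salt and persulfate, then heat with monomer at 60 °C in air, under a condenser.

Oxygen is the usual suspect, but with a condenser fitted that recipe gains nothing from excluding it, so I would put it aside for now.

Look instead at how tightly your substrate is packed. A reagent acts only where it can penetrate, so dense material tends to seem resistant. This may be why protein aggregated on beads gives fewer identifications with a night of cool enzyme digestion than with a short, hot procedure.

Your sheets probably have pores closed by drying. I suspect that grafting will be low, and that cotton will get undeserved blame, though I cannot give you a figure.

For dried citrus cellulose, reswelling makes the difference between almost no grafting and over 80%. Test that on your linters before changing the atmosphere or the iron. Stir replicate portions in their reaction water for 24 hours at room temperature, graft them alongside unsoaked ones, and weigh after acetone extraction and drying. If soaking helps, extend it until the yield stops rising.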